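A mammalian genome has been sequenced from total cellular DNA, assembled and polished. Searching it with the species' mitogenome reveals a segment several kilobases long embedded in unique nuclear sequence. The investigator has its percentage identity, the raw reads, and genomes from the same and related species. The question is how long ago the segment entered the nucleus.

At insertion, the nuclear copy equals its mitochondrial source. The two then change at rates Vnuc and Vmt, so after time t their distance is K = (Vmt + Vnuc)t.

However, we observe a consensus of reads, and mitochondrial reads greatly outnumber those from any nuclear locus. If they overwrite a fraction w of the differences, the observed distance is roughly (1 − w)K. With w = 0.8, a 90% match becomes 98% and the age falls about fivefold. The unique flanks remain correct throughout.

One assembled sequence cannot separate small t from large w. Independent assemblies can, because copies inherited from one insertion should be almost equally distant from a given mitogenome. Overwriting is an inferred explanation, and most loci show no discrepancy, so test the locus as follows.

1. Locate it by its flanks in the other genomes, accepting absence only where the flanks join directly.
2. Align all copies to one mitogenome, written twice end to end, and compare identities. Suspect any copy several points above the others.
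3. If copies disagree or none is available for comparison, rebuild from flank-anchored raw long reads or amplicons. Without corroboration, call the identity unverified and the age possibly much greater.
4. Bracket the event. Sharing places it before a species split, while empty sites in several genomes suggest it came afterwards.
5. Keep alignments over 150 bp outside the control region. Below about 10 million years and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. A copy carrying a fraction f of the ancestral-to-modern changes has age (1 − f) × T. Overwriting inflates f too. For older copies, use K/(Vmt + Vnuc), with Kimura distance K and Vnuc about 2.2 × 10⁻⁹ per site per year. Obtain Vmt for that segment by averaging distance over twice the divergence time across species pairs.
6. Compare the result with the bracket and the copy's position in a mitochondrial tree. These often conflict, so report a range.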